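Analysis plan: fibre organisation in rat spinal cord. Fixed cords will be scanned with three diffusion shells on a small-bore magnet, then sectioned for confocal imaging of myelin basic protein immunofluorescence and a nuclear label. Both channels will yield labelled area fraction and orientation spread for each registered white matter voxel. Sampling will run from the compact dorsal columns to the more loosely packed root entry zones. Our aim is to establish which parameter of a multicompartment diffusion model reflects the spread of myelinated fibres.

Fanning fibres and reduced axon content both lower anisotropy, but only the latter moves the spherical mean. Where fanning regions are also myelin-poor, a slope on spread alone inherits that small movement and can confidently indicate extra-axonal space replacing axons. This applies to fluorescence just as it does to brightfield stains.

We will therefore inspect the four confocal metrics' correlations and enter them together, centred and with an intercept, in Y = Xβ. Y holds every shell's l=0 and l=2 invariants.

The myelin spread coefficient times that metric's 0.1th to 99.9th percentile range defines Δy, with covariance C from resampling voxels. Perturbing about 20,000 prior draws, with fractions traded pairwise, will supply each candidate's derivative mean μ and covariance Σ at baseline. Probabilities will come from integrating N(Δy; aμ, a²Σ + C) over signed size a and normalising.

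The approach has little validation, so we will also report single-metric fits and the chi-squared distance between observed and predicted patterns. A winner that fits poorly will be recorded as unexplained.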